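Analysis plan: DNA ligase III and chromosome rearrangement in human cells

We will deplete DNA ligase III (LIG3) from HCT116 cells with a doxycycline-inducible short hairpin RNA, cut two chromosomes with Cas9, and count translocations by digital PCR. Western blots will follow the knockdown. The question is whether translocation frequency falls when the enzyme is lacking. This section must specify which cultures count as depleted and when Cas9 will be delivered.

Rationale. A visible band does not establish that the enzyme works. Following conditional deletion in chicken DT40 cells, extract ligation collapses by days 2 to 3, well ahead of the band, and apoptosis begins around day 4. Findings differ between laboratories, and the relationship is unsettled for knockdown in human cells. We will assume neither agreement nor mismatch and measure both.

Sampling. Induced and untreated cultures will be harvested daily from day 0 and scored for apoptosis. At least 30 million cells will undergo three freeze-thaw cycles in three packed-cell volumes of hypotonic buffer, followed by 30 minutes in 500 mM KCl at 4°C. After 40 minutes at 14,000 rpm, supernatants will be dialyzed overnight into buffer containing 400 mM KCl and 10% glycerol, then cleared.

Measurement. Reactions of 20 µl will contain 0.5–2 µg extract, 50 ng linearized plasmid, 20 mM HEPES-KOH pH 7.5, 10 mM MgCl2, 80 mM KCl, 1 mM ATP and 1 mM DTT. After one hour at 25°C, they will receive SDS, EDTA and protease for 30 minutes at 37°C. Joining will be calculated as product signal divided by total lane DNA on stained 0.7% agarose gels. The same extracts will be blotted, with both readouts scaled against diluted day 0 extract.

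Acceptance. An extract counts as depleted when 5 µg remains inactive and 5 ng purified LIG3β restores joining. Persistent activity will prompt examination of knockdown efficiency and assay specificity.

Interpretation. Extract inactivity establishes neither complete loss within cells nor failure of cellular repair. Translocation conclusions will be confirmed in LIG3-null cells supported by another mitochondrially targeted ligase, allowing for its possible contribution.

Timing. Westerns will suffice for later replicates if the two readouts decline together. Cas9 will be delivered on the first day that meets the activity criterion while apoptosis remains at control levels.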